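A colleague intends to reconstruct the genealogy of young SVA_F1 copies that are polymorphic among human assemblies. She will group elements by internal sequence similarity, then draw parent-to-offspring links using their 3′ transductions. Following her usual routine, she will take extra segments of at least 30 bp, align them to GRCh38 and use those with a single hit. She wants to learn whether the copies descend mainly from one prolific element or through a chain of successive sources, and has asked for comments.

The two filters could remove the very links this genealogy needs. Polymorphic human SVAs have 3′ transductions as small as 9 bp, and longer segments can match several loci, including other insertions carrying the same segment. How much would be lost is uncertain.

She should align each insertion, with 500 bp of flank per side, to its subfamily consensus and inspect the 3′ end. Extra non-poly(A) sequence inside the target-site duplications (TSDs) should be kept and, if short, compared with candidate sources and their flanks. The source's own TSD within the segment is the evidence to seek. Candidates should come from T2T-CHM13 and her own insertions as well as GRCh38.

Segments with several hits should be mapped in parts, because they can combine sequence from different loci. After an identity filter, any hit followed by poly(A), or lying with an SVA between one pair of TSDs, is ruled out as the origin. Hits also present at the corresponding chimpanzee locus are preferred. An excluded copy can still be the immediate parent, which matters when distinguishing a chain from a single source.

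I recommend replacing both filters and drawing the genealogy with and without the short-segment links.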